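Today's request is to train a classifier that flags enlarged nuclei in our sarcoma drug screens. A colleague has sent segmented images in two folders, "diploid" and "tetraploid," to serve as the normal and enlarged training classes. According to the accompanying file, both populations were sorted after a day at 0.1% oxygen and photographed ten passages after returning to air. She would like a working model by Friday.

Can I trust that "normal" folder? After severe hypoxia, sorted diploids can enlarge over later passages until they resemble the tetraploids, whereas never-hypoxic diploids don't shift. I might teach the model that big nuclei are normal. I'll request never-exposed diploids at passage ten for the normal class, score both folders as log2(area / that reference's median), and get DNA cytometry on all three at that passage. The drift isn't established across lines, so I'll also look at early images. Training waits until I know what each folder contains.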